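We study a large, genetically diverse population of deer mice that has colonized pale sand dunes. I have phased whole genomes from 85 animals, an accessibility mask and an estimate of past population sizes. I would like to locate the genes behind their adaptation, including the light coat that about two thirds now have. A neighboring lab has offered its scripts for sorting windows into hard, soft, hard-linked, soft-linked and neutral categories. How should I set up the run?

Patterns like yours arise as a favored allele carries its haplotype upward in frequency. Midway, that haplotype coexists with many others, much as it does beside a completed sweep after recombination. This probably explains why classifiers built on fixed sweeps label even centered partial hard sweeps mainly as linked and only occasionally as soft. Your coat alleles could be missed that way.

Above all, add partial hard and partial soft categories, plus a linked category for each. This typically retrieves most partial hard sweeps with little harm to the other five categories.

Run about 2,000 simulations per category using your history, mask and estimated mispolarization rate. Draw partial endpoints from 0.20 to 0.99 and soft starting frequencies up to 0.20. Center sweeps among 11 subwindows, moving them to random flanks for linked categories. Give a convolutional network diversity, frequency-spectrum, linkage, iHS and SAFE summaries, each normalized across subwindows.

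Support for this approach is mixed, so confirm the gain by comparing both models, category by category, on unused mouse simulations.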